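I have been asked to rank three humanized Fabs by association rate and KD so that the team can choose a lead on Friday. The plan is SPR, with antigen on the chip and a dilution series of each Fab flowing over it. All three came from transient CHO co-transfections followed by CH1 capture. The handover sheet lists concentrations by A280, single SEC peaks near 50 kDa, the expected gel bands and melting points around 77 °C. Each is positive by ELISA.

My fitted association rates will only be as good as the concentrations I enter, and A280 counts all protein. Do I know that it is all Fab?

I don't. A humanized Fd chain can sometimes pair with itself, slip past BiP and be secreted alongside real Fab. That dimer would give the same capture, size, bands and melting point. The ELISA only tells me that some binder is present. If half a sample were nonbinding dimer, its on-rate would look half as fast and its KD twice as high. Since this depends on sequence, it could reorder my ranking.

So pairing comes before kinetics. I'll work out Fd–light, Fd–Fd and light–light masses for each candidate, less 2 Da per disulfide and adjusted for modifications, and submit unreduced samples for intact LC-MS today. That is the check I cannot skip.

I also need amounts. I'll separate the reduced chains and determine R, the calibrated molar ratio of Fd to light chain. Provided Fab and Fd dimer are the only species, the dimer fraction is (R−1)/(R+1), so the Fab concentration is the total molar concentration times 2/(R+1).

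In parallel, I'll request Fd-only transfections, purified the same way. A good yield of clean dimer would flag a susceptible sequence without telling me what is in these tubes. It would also give me a reference to inject, so I can check my expectation that it doesn't bind.

Any affected candidate should be remade with more light-chain plasmid. I'd try a fivefold excess, although support for that ratio is thin and comes from IgG. A light-chain resin ought to clean up existing stock, but I would have to prove it. Interface mutations in heavy-chain CDR2 or CDR3 can wait, since they change the candidate. Whatever we alter, I'll repeat intact mass and binding.

Meanwhile, I'm logging the samples as "Fab, Fd homodimer or mixture" and treating any ranking as provisional.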